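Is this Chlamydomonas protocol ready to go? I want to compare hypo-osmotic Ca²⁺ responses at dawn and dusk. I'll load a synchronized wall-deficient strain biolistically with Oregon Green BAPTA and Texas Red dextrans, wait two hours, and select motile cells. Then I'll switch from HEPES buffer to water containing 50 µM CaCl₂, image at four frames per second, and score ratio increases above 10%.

Best answer: People will warn you about bombardment damage, but recovery and selection for motility take care of that. I would question using a structural mutant to report on how the intact organism senses something. That works only if the missing structure is a bystander. Anything touching the membrane could be helping to pass mechanical signals to it, and mutants can also carry physiological differences that nobody selected for.

Your cells lack a proper wall, and such strains appear not to spike under this shock, whereas half to two-thirds or so of walled cells do. You would probably get nothing at either hour and conclude that time of day is irrelevant, or that the alga doesn't signal dilution through Ca²⁺. The evidence is limited, and nobody has established whether the wall itself is responsible. Nor would a good salt response vindicate the strain, because the ranking can reverse with NaCl.

Change two things. Synchronize a walled wild type instead, and lower your cutoff to 3%, since the typical spike with these dyes is about 6% and you would discard most of them. Divide each cell's green/red ratio by its fitted baseline, require two consecutive frames above 1.03, and apply the same rule to unstimulated traces to estimate false positives. Keep the near-water stimulus and make the switch fast. Before comparing dawn with dusk, confirm that responding walled cells give roughly four two-second spikes in the first minute.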